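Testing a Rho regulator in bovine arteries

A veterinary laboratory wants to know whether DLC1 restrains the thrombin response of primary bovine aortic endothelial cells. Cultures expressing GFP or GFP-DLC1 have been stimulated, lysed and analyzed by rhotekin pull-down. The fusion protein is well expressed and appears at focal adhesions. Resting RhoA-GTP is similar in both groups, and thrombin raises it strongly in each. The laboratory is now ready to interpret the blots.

The usual approach is to read equal bands as equal Rho signaling, but a lysate pools every part of the cell. In primary endothelium, DLC1 can block Rho activation at the basal membrane without lowering total RhoA-GTP. These blots could therefore be a false negative, and the basal pool needs its own measurement.

1. Express dT-2xrGBD, a red sensor that moves to endogenous Rho-GTP, together with GFP, GFP-DLC1 or catalytically dead DLC1-R677E. Both controls are needed because the mutant can act as a dominant negative.
2. Plate at equal density on fibronectin-coated glass. Use the lowest sensor level that responds clearly in controls.
3. Image by total internal reflection fluorescence (TIRF) microscopy, with focus locked and the angle fixed. This is the essential step, since the sensor changes position without becoming brighter.
4. Record every 10 seconds, from 3 minutes before thrombin until 12 minutes after.
5. Measure the background-subtracted mean intensity within each footprint, F(t), and divide by that cell's prestimulus mean, F0.
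6. Compare F(t)/F0 at a preset time near 2 minutes, across at least three independent experiments.
7. Track the footprint, and check vehicle and an inert membrane marker, because contraction and detachment also alter the signal.
8. Repeat the pull-down in parallel, blotting total RhoA too.

Expect control signals to rise by very roughly half. That estimate rests on few cells under overexpression, so set the sample size from a bovine pilot. If both controls rise while DLC1 cells stay flat, and bulk activation persists, local inhibition is supported.

Normalization erases resting differences, so assess those through stress fibers, focal adhesions, traction or phospho-cofilin. The sensor cannot identify the Rho isoform. Nor does a flat trace prove action at adhesions, since the cytoplasmic GAP domain alone can produce one.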